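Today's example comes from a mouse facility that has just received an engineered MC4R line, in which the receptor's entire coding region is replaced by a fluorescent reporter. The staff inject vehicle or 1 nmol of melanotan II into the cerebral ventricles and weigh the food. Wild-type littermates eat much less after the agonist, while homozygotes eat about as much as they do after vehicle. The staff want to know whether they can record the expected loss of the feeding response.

Ask yourselves when a strong dose would mislead us. It does so when a receptor is present but less sensitive, as a humanized receptor may be. Plenty of agonist pushes that receptor to the full response, and we wrongly call it normal. To establish normal sensitivity, we would need a barely effective dose of the natural ligand alongside a higher one.

Now look at the allele. The coding region is gone, so there is no weakened receptor for extra agonist to rescue. The question concerns complete loss of function, and a strong dose answers it well, because it gives the littermates a large, clear response.

So we proceed in the ordinary way. Confirm cannula placement, express intake relative to each mouse's baseline, and estimate the agonist's effect against vehicle in each genotype. Test the genotype-by-treatment interaction and report the confidence intervals. If these support suppression in littermates and little or none in homozygotes, the staff can record the expected loss. Titrating downward would use more animals without changing that decision.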